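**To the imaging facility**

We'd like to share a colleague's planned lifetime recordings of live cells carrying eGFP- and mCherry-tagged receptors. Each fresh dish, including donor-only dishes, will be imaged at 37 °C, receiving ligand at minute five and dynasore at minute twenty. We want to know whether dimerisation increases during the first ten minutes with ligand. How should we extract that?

**Reply**

These recordings include an added compound that shares the reporter's channel, and overlapping signals get counted together, much as broad background in an NMR spectrum swells a metabolite's integral. Dynasore fluoresces and can make eGFP's lifetime look drastically shorter, mimicking FRET. That is known from fixed cells, and may well affect the late frames here.

To bias your answer, though, the drug must be present when your photons are collected. Your interval closes at minute fifteen, five minutes before it arrives.

Analyse as usual. Fit donor lifetimes for each cell over the first five minutes and then through minute fifteen. Convert them using E = 1 − τDA/τD, where τDA is the cell's lifetime and τD the donor-only value at that time. Compare each cell with its own baseline, and summarise the changes by independent culture.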